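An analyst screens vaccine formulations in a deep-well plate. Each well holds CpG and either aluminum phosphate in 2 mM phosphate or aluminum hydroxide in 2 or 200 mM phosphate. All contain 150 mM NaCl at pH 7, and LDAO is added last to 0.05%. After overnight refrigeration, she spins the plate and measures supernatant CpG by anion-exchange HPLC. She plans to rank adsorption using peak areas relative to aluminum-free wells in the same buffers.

Each peak comes from CpG that remained in the liquid after spinning. Adsorbed and precipitated CpG both stay behind, so chromatography cannot distinguish them.

**Question 1. Would a partly reduced peak demonstrate adsorption?**

It would not. LDAO at 0.05% can remove free CpG even at pH 7 in physiological salt, with nothing visible in the well. Although the detergent is mostly neutral, its protonated fraction probably precipitates the oligonucleotide. Suspect this first with aluminum phosphate, or aluminum hydroxide in 200 mM phosphate. Both are negatively charged and should bind little, although some true adsorption remains possible.

**Question 2. Why are her reference wells insufficient, and what should she run?**

They contain LDAO and may lose CpG too, distorting the ratios in either direction. She should total the detergent from all stocks, then prepare replicate aluminum-free wells in each buffer with no LDAO, any expected antigen carryover level and the full level. After identical mixing, refrigeration and spinning, she should convert peak areas to concentrations using standards and calculate:

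Recovery = supernatant concentration/concentration in the detergent-free, aluminum-free reference.

If recovery is low, omitting components one at a time will identify the cause. The evidence is narrow, results differ among laboratories, and precipitation at pH 7 is inferred, so these wells must establish whether the loss occurs in her system.

**Question 3. How can she reach a defensible ranking?**

She should keep only conditions with complete recovery within replicate error, calculate bound fraction as 1 − (sample concentration/control concentration), and compare the ranking with zeta potentials measured without CpG. Where recovery fails, she can lower LDAO if the intended antigen stays soluble. Alternatively, binding CpG to positive aluminum hydroxide in about 2 mM phosphate before adding antigen appears protective. She should recheck the complete formulation during storage, since losses can persist with antigen at a few thousandths of a percent LDAO.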